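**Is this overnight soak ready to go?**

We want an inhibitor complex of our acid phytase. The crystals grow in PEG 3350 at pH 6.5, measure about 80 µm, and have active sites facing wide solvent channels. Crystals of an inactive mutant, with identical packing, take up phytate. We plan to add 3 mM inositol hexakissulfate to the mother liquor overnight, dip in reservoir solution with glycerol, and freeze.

**Best answer**

Most people would ask whether so bulky a ligand can reach the site, but your open channels and phytate uptake answer that.

I'm more concerned that a procedure suitable for one molecule is being handed unchanged to its substitute. Two things that do the same job can need different conditions, and the one further from its optimum gets written off. In cell-free protein synthesis, fructose bisphosphate loses to creatine phosphate as an energy source in desalted yeast extract, yet can win in crude extract, probably because desalting strips out helpers it needs.

Mother liquor is your desalted extract. It accommodates phytate, but the sulfated analogue can already be a hundredfold weaker at pH 5.5 than at 3.0, and you are a unit higher still. You would probably see no ligand and waste further crystals on longer soaks.

So it isn't ready: substrate binding doesn't establish the right pH for the analogue. Run IC50 curves between pH 6.5 and 3.0 at one substrate concentration, and take the crystals as close to the best value as they will bear. Use strong buffer and nearly as much ligand as dissolves. I'd begin with 0.6 M glycine pH 3.0, 9 mM inhibitor, 20% PEG 3350 and 20% glycerol for 10–25 minutes. Replace the reservoir dip with that same mixture at 22% PEG and 30% glycerol.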